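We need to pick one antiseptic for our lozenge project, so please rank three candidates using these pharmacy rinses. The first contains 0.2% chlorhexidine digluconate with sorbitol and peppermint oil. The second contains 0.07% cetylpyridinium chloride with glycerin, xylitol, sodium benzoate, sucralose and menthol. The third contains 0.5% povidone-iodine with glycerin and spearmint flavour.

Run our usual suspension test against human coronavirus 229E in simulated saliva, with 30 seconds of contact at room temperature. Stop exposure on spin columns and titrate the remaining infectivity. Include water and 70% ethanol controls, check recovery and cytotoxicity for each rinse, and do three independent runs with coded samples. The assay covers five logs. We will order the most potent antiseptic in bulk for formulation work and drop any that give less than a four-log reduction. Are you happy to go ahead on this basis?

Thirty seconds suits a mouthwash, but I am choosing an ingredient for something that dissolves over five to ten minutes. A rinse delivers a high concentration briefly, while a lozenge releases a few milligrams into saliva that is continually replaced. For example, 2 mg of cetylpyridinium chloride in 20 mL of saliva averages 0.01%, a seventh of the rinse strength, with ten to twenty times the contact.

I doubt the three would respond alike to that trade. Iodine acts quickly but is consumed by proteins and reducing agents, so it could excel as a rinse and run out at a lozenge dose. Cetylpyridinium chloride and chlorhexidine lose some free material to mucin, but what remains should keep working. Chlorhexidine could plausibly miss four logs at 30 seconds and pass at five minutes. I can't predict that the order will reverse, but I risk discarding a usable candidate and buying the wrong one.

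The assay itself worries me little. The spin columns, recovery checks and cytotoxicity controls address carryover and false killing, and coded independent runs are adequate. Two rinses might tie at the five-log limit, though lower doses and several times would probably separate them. The other ingredients probably kill little virus themselves, but could any of them hold an antiseptic back? Cetylpyridinium is a cationic surfactant, and its rinse contains benzoate, an aromatic anion. At 0.07% the active is about 2 mM, while a typical 0.1% of sodium benzoate would be about 7 mM. That is enough to associate with it and possibly leave less free surfactant to attack the envelope. I cannot calculate the loss, but the rinse could miss four logs when the ingredient alone would pass. Neither replicates nor a vehicle-only control would reveal that.

I won't order or drop anything on the rinses alone. I'll test the three pure antiseptics beside them at matched concentrations and pH, including cetylpyridinium chloride with benzoate added back. Weaker killing in that mixture would indicate antagonism, and if both reach the assay limit I'll compare them diluted. The bulk order will follow the pure compounds, with the cutoff applied at feasible lozenge doses over ten minutes.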